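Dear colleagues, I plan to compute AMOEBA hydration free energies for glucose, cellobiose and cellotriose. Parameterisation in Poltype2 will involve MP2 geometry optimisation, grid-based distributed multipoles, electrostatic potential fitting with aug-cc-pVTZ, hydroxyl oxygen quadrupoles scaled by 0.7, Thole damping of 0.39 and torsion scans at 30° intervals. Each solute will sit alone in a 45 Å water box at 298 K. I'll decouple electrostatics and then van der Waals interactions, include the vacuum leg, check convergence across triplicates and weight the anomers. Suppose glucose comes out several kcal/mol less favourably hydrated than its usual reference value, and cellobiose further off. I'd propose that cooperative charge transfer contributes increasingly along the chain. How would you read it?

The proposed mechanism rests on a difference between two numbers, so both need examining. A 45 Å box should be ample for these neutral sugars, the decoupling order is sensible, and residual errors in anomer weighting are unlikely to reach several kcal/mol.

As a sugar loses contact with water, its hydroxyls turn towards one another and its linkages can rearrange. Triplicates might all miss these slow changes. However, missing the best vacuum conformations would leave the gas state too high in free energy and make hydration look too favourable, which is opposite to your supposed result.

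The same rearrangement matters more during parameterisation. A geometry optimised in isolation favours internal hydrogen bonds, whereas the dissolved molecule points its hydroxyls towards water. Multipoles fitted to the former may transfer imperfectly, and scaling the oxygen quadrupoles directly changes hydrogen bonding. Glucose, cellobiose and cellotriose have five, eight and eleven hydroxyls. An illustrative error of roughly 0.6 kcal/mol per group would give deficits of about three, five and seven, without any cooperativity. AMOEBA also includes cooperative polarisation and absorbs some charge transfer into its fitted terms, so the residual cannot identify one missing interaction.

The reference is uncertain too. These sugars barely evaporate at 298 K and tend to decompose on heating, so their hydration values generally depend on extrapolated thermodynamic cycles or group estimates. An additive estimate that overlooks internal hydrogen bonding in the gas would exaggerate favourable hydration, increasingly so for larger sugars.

That uncertainty limits how closely you can expect to agree, but it does not clear the calculation. Which input was never derived for these sugars, and which way would it push? The multipoles are at least fitted to the molecules themselves, whatever the conformer. The factor of 0.7 is borrowed from small alcohols. An oxygen quadrupole helps represent the lone pairs, so shrinking it should weaken hydrogen bonds to water at every hydroxyl. That gives both the sign of your gap and its growth with chain length. Testing the factor on small alcohols would say little, since it was tuned to work there. It has to be tested on the sugars.

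I would read the shortfall as most likely a product of the scaling and set charge transfer aside for now. Recompute glucose and cellobiose with the oxygen quadrupoles at 1.0 alongside 0.7, confirming in the final parameter file that the workflow has not reduced them automatically. If full quadrupoles recover several kcal/mol for glucose and more for cellobiose, the trend needs no missing physics.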